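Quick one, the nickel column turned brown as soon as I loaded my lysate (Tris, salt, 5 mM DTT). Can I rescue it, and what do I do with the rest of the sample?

Yes, the column can almost certainly be rescued, and your sample is probably fine. The brown colour comes from DTT reducing and complexing the nickel, and 5 mM is more than many resins tolerate.

First recover whatever has bound. Wash with DTT-free buffer, elute with 250 to 500 mM imidazole, and run the load, flow-through, wash and eluate on a gel. Keep the flow-through cold, since it may contain much of your protein.

For ordinary NTA or IDA resin, strip with five to ten column volumes of 50 to 100 mM EDTA in 500 mM NaCl at pH 8. Rinse thoroughly with water, recharge with one or two volumes of 100 mM nickel sulfate, then wash with water and binding buffer. It should be blue-green again. If it stays brown after stripping, try the manufacturer's NaOH cleaning procedure before recharging, and replace it if binding remains poor. Check the resin type first, because EDTA-resistant versions generally can't be recharged.

For the remaining lysate, remove the DTT on a desalting column or dialyse in the cold against two changes of 50 mM Tris, 300 mM NaCl, pH 8, with EDTA-free protease inhibitors in the sample. If the volume makes that awkward, dilute it five- to tenfold, since most nickel resins cope with 1 mM DTT or less. Add 10 to 20 mM imidazole and reload, treating the saved flow-through the same way. If you can't get to it by tomorrow, snap-freeze it with 10% glycerol.

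Next time, use 0.5 mM TCEP or 5 mM mercaptoethanol if the protein needs a reductant. A blank run with reductant-free elution and binding buffers also helps, because it removes the loosely bound nickel that browns most readily.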